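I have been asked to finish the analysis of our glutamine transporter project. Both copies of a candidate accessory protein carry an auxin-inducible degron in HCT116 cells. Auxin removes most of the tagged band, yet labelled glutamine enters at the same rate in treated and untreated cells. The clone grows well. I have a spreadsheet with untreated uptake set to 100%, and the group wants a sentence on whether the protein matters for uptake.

That 100% may already be abnormal. A degron can impair or destabilise a protein without auxin, even in thriving cells, and a defect shared by both arms cancels in their ratio.

I need initial uptake per cell in the clone and its unmodified parent, each with and without auxin. First I will calculate B = untreated clone/untreated parent, then W = treated clone/untreated clone. If auxin leaves the parent unaffected, B × W is the fraction of normal uptake remaining. If B is low, my sentence will be: "The clone is already impaired, and further depletion had no detectable effect."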